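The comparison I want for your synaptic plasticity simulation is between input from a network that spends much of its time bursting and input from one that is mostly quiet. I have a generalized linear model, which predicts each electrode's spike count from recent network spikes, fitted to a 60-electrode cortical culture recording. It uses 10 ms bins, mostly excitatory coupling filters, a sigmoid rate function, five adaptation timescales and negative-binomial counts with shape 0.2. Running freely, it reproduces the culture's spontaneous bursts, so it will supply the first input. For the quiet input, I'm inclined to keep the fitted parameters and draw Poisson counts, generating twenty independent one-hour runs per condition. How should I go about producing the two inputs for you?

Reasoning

Switching to Poisson counts keeps the expected count for a given spike history and lowers the variance, so it would quiet the network if the extra variance mainly served to start bursts. With shape 0.2, the variance is the mean plus five times its square. At an illustrative resting mean of 0.01 spikes per bin, that is only 5% above Poisson, so the small events that seed bursts would hardly change.

The difference grows as activity builds. At a mean of one spike per bin, your negative binomial gives zero about 70% of the time, against 37% for Poisson. It delivers its mean through occasional large counts and many failures, and those failures can extinguish a developing burst or interrupt an established one. Poisson counts feed your excitatory couplings more dependably. You would lose some large triggering events, but activity that starts could spread more reliably and last longer. Your intended quiet input might therefore burst as much as the original, or more.

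The sigmoid prevents unlimited runaway, so I am not worried about exploding rates, but it still allows sustained high activity. Adaptation should help end bursts, yet it wears off and leaves the network excitable again. Twenty one-hour runs should be ample for sampling variation, although replication cannot create a contrast that the generator lacks.

I would keep negative-binomial counts for both inputs, using the fitted model for bursting and scaling down its excitatory couplings for the quiet condition. I am unsure whether Poisson would actually reverse your conditions, but confident that weakening excitation is the more dependable route, since each spike then recruits fewer successors. Before generating the full set, use short runs to measure the fraction of time spent bursting across several coupling scales, including the original. Choose a quiet setting where bursts are rare, and raise the scale for the first input if the culture's natural bursting proves too sparse for your comparison.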